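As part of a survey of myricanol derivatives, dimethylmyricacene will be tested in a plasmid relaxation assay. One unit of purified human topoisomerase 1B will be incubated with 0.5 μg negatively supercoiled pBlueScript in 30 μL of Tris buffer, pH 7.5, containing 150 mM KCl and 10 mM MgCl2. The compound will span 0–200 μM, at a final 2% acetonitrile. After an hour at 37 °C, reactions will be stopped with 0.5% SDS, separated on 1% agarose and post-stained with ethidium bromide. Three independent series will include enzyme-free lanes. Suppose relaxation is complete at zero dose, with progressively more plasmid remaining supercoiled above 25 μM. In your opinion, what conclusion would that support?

Topoisomerase 1B relaxes supercoiled DNA by cutting one strand, allowing rotation and resealing it. Relaxed topoisomers migrate more slowly than the substrate, so persistence of the fast, supercoiled band reports lost activity. The enzyme-free lanes mark that position, and staining after the run keeps ethidium from affecting the separation.

Acetonitrile can impair enzymes, but to explain this trend it would have to increase with dose or hinder the zero-dose reaction. It is held at 2% throughout, and relaxation is complete without compound. The solvent therefore does not account for the progressive retention of supercoiled plasmid.

Reproduced across three series, the result would support the conclusion that dimethylmyricacene inhibits plasmid relaxation by human topoisomerase 1B in a concentration-dependent manner, detectably above about 25 μM under these conditions. Plotting the supercoiled fraction against concentration would give an apparent IC50, if half-inhibition is reached, for comparison with the other derivatives. Which step of the catalytic cycle is affected is a question for separate experiments.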